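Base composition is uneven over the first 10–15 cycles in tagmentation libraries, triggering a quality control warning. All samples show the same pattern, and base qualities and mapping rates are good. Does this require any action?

No action is needed. This is the normal signature of tagmentation. The Tn5 transposase has a mild sequence preference where it inserts, and because every read begins at an insertion site, that preference shows up as uneven base composition over the first 10 to 15 cycles. FastQC and similar tools expect roughly constant composition along the read, so they routinely flag good libraries of this type. The same pattern in every sample, with good qualities and mapping rates, is just what you should see.

There is no need to trim those bases. They are real, correctly read sequence from your samples, and removing them only shortens the reads. It would tidy the plot without changing which fragments entered the library. The bias has little practical effect on routine variant calling or assembly.

Carry on with your usual pipeline, including ordinary adapter trimming at the 3′ end, since short tagmentation inserts often read through into adapter. Make sure the trimmer is set to Nextera adapters or detects them automatically. The main analysis in which insertion preference matters is ATAC-seq footprinting, where tools such as TOBIAS correct for it after alignment.

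If the report is going to someone else, add a line saying that the warning reflects expected Tn5 insertion bias.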